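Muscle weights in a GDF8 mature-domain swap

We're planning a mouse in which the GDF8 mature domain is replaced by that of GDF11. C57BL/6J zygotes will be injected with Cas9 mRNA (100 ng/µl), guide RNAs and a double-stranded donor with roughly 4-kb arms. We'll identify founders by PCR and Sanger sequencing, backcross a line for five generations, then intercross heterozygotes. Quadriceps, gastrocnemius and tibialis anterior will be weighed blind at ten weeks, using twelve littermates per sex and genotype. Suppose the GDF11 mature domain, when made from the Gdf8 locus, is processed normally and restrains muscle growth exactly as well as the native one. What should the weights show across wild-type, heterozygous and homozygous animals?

All three muscles should weigh essentially the same in wild-type, heterozygous and homozygous mice of the same sex, with no trend by allele dose. Males will be heavier than females.

The swapped allele keeps the Gdf8 regulatory sequences and prodomain, and by your assumption yields an equally effective ligand. Every genotype therefore has two functional copies, and the roughly doubled muscle mass of a null should not appear.

Could a stray donor insertion or a rearranged locus create a difference? Five backcrosses will very probably remove unlinked insertions, and any survivor would segregate independently of genotype among littermates. A tandem insertion at the target would persist and can escape routine PCR, but it would also have to disturb expression. The mature domain lies in the last exon, so extra donor copies would generally sit downstream of a complete, correctly edited gene. Neither possibility changes the prediction.

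With twelve animals per group, expect means to differ by roughly a few percent through ordinary variation, with broadly overlapping individual weights.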